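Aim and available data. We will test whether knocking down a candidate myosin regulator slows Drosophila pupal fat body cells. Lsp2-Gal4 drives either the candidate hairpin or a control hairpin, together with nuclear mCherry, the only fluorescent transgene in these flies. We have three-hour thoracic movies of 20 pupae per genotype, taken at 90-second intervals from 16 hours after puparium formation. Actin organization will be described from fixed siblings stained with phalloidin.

The standard analysis treats tracked speed as the speed of the genotype, which can mislead when a live actin reporter is also expressed. Under Lsp2-Gal4, both Utrophin-GFP and GMA-GFP alter fat body cell speed, the latter without obvious actin abnormalities. LifeAct-GFP would be our choice if one label had to supply both actin images and tracks.

Our moving cells carry only a nuclear label, however, and phalloidin is applied after fixation. No actin probe can have influenced their movement. We will therefore use the standard analysis, with no extra reporter controls.

1. We will track nuclei in Z projections, correct linking errors and retain tracks lasting at least 90 minutes.
2. We will divide each path length by its duration and average these speeds within each pupa.
3. We will express the effect as knockdown speed divided by control speed, minus one, with a confidence interval that treats pupae as replicates.

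Body region and frame interval already match, so the two groups can be compared directly.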